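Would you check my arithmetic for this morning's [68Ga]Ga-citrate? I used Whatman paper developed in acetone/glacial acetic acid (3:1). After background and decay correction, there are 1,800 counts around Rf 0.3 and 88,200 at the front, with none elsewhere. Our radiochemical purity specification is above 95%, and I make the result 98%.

Your calculation is right: 100 × 88,200 / 90,000 gives 98%, which meets the specification.

Paper can overstate gallium citrate purity when it is developed in aqueous acetate, because some free gallium may then run alongside the product. You used acetone/acetic acid, in which free gallium stays around Rf 0.3 and citrate reaches the front, so that concern does not apply.

Record the result and keep your method. Since strip behaviour is not identical in every laboratory, confirm that your routine eluate control shows only the slower peak.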